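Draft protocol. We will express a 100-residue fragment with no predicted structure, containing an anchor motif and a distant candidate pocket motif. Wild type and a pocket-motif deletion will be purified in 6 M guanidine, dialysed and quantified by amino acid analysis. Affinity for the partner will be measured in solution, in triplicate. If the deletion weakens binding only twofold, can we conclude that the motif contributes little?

Comments. Concentration errors could produce a twofold difference, but amino acid analysis takes care of that. My concern is that both proteins are dismantled before being compared. A contact that needs an assembled setting looks unimportant without it, much as a nanobody can miss individual histones on a blot while detecting their pair, probably reassembled.

Guanidine may remove local structure that allows your motifs to bind simultaneously. Wild type would then already resemble the deletion, and you could dismiss an important motif. Evidence comes from just one protein pair, but your conclusion would be unsafe. Even a domainless fragment may need a native shape that dialysis cannot recover, and the anchor can mask its loss.

1. Purify both constructs natively, using cold lysozyme lysis and no denaturant or heat.
2. Repeat the affinity comparison without washes.
3. Measure pocket occupancy separately by competition fluorescence polarization.
4. If guanidine is unavoidable, validate the product against a small native batch in that competition assay.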